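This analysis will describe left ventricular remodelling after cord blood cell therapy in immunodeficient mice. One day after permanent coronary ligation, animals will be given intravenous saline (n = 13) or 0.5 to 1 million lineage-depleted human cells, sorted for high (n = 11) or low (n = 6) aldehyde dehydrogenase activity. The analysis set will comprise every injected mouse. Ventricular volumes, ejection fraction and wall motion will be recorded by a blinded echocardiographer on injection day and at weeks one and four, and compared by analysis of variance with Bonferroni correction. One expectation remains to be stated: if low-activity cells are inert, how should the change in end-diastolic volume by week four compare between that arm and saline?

Let's start with what the ventricle does on its own. After permanent ligation, the infarcted wall thins and stretches, and end-diastolic volume rises over the following weeks. Inert cells would leave that process alone, so we need to ask whether anything else would separate the arms.

Infarct size is the obvious candidate. Ligation varies, and mice with small infarcts may barely dilate or may regain function as stunning resolves. If we keep every injected mouse, could those animals distort the comparison? They would lower the mean dilation and widen the spread, but surgery comes before treatment, so they have no built-in reason to favour either arm. To create a systematic difference, allocation would have to track infarct severity, and nothing described suggests that. With six mice, a couple of small infarcts could shift the mean by chance, but we have injection-day wall motion and volumes to reveal such an imbalance and adjust for it. That affects our precision without changing the expected result.

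We should also consider deaths before week four, since mice with the largest infarcts are the likeliest to be lost and cannot supply a final scan. Survivors would then understate dilation. To separate the arms, however, losses would need to differ between them, and inert cells give us no reason to expect that. We can report deaths by arm alongside the volumes.

So we should expect end-diastolic volume to increase in both the low-activity and saline arms, by about the same amount, with no significant difference in the change at week four. The observed means need not match closely. With six animals against thirteen and a Bonferroni correction, a nonsignificant result would be consistent with inert cells, although it would not prove them inert.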